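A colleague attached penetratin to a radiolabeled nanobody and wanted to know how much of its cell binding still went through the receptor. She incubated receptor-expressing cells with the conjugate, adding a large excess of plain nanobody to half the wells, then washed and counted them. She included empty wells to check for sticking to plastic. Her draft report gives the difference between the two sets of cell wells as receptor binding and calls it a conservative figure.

The figure cannot yet be called conservative, or receptor binding. Plain nanobody can also lower a penetratin conjugate's binding to cells that nominally lack the receptor, and her subtraction credits any such loss to the receptor. Incomplete competition errs in the opposite direction, so the truth could lie on either side. Empty wells say nothing about displacement from cell surfaces.

She should repeat the assay with receptor-negative cells, ideally a knockout of her line, both with and without blocker. Cell amount, concentrations, time and temperature must match. With counts expressed as percentages of added activity, specific binding is the drop on positive cells minus the drop on negative cells, carrying the errors of all four measurements. Similar blocked values on both lines would support that estimate. Labeled plain nanobody, run alongside, should block almost fully and barely bind the negative line.

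This correction rests on limited evidence and has not been validated, so she should also check her negative cells for trace receptor. Until the controls are done, the draft should say "blockable binding."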